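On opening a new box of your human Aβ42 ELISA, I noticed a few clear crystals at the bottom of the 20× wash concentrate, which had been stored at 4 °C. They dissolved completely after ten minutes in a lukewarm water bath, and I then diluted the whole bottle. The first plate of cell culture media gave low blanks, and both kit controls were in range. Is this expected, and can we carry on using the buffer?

Yes, this is expected, and you can carry on using the buffer. Salts in a 20× concentrate often crystallise at 4 °C, and gentle warming is the usual remedy. Because you dissolved them completely before diluting the whole bottle, the buffer is at the correct strength, and your low blanks and in-range controls confirm that the plate washed properly.

Keep the diluted buffer capped and dated, follow the storage time and temperature in the kit insert, and bring it to room temperature before use. Crystals should not return at working strength, but replace it if it turns cloudy or shows any growth.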